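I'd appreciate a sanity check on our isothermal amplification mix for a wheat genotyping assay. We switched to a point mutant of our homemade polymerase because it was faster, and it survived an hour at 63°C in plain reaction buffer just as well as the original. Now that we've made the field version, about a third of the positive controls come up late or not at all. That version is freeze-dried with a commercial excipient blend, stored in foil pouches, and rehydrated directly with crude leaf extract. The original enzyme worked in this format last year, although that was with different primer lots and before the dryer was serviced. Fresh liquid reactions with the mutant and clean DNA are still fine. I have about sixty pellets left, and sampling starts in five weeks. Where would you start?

I'd first suspect that the mutant tolerates drying or leaf inhibitors less well than the original. Surviving 63°C in buffer tests neither. Next come damp pellets from a changed dryer cycle or poor seals, then primers, which are largely cleared if your successful liquid reactions use the same lots.

Spend 24 pellets comparing clean DNA with the same DNA in leaf extract, twelve each, at a realistic copy number. Alongside, run both enzymes as liquid reactions, with and without extract and excipient, including no-template controls. Compare time to positive.

If only the mutant struggles with extract, dilute the extract five- to tenfold and try BSA at 0.5 to 1 mg/mL, with 1% PVP during extraction. If extract only hurts pellets, drying has probably eroded your activity margin, so also try doubling the enzyme.

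If pellets fail with clean DNA, add fresh enzyme to another eight. Rescue implicates enzyme loss. Then dry both enzymes side by side: failure of both points to the process, while failure of the mutant alone calls for reformulation, starting with 5 to 10% trehalose. Shrunken or sticky pellets suggest moisture or glycerol carried over from the enzyme stock, so check that and the dryer logs, and pack with fresh desiccant.

Book that drying run this week, with enough original enzyme to cover sampling. If the mutant isn't reliable by week three, take the original once it passes with extract.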